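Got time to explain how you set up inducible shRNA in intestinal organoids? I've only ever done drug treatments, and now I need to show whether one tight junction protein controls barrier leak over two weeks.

I'd use a doxycycline-inducible lentivirus such as LT3GEPIR. Allow about two months.

1. Clone three hairpins and a non-targeting control.
2. Dissociate organoids and spinoculate with concentrated virus (600 g, one hour, 32 °C). Recover in Wnt-rich medium with 10 µM Y-27632.
3. After three days, select with puromycin, usually 1 to 2 µg/mL, then freeze stocks.
4. Induce with 0.5 to 1 µg/mL doxycycline, refreshed every two days. Keep the two hairpins that best deplete the protein.
5. Measure resistance and 4 kDa FITC-dextran flux on Transwell monolayers, including uninduced and doxycycline-treated non-targeting controls. Use both readouts, since some claudins affect only ions.

Monolayers may not last two weeks, so induce in 3D and seed later for late timepoints. Check viability too, because dying cells mimic junctional leak.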